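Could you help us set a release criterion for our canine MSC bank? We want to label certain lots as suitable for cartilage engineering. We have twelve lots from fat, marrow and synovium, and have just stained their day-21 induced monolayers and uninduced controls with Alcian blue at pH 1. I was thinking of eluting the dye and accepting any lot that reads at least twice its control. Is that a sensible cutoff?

Eluted dye comes from two places: matrix the cells have laid down, and the cells themselves. Cellular staining can rise with induction, so a lot could easily double its control reading and still make little cartilage in 3D. Moving the cutoff would not fix that. Base release on blue outside the cells.

1. Before eluting, image coded wells at 10× and 20×, using phase contrast alongside brightfield to find cell borders.
2. Sort fields into unstained, intracellular, extracellular and mixed. Blue cells separated by clear spaces earn no credit, however dark. Thick clusters are unresolved unless matrix shows at their edges.
3. Provisionally accept lots in which fields with extracellular blue are reproducibly more frequent than in controls, and tabulate the outcome by tissue.
4. Grow accepted lots, plus a failed one if possible, for 28 days in 3D. Look for safranin O staining and type II collagen protein, and check for type I collagen and mineral.

The support for this screen is qualitative and comes from horse cells, so complete step 4 before labelling your dog lots. If every lot proves to stain overwhelmingly outside its cells, elution is reasonable.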